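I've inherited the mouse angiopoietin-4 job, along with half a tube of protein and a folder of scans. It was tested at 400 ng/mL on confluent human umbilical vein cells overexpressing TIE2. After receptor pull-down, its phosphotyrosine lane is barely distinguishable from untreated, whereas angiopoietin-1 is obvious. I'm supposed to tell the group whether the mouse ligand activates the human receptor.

I can't say no from these scans. If only specks of junctional receptor responded, the pull-down would have buried them in everything else. I need confluent coverslips, treated for an hour and co-stained for TIE2 and its phosphorylated Tyr992, with vehicle, angiopoietin-1 and angiopoietin-2 beside them. I'll draw several hundred junctions per condition, blind to phospho staining, and take background-subtracted phospho over total in each, so recruitment can't fool me. If three separate experiments consistently put that above vehicle, I'll report weak, junction-localized agonism, however flat the blot looks.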